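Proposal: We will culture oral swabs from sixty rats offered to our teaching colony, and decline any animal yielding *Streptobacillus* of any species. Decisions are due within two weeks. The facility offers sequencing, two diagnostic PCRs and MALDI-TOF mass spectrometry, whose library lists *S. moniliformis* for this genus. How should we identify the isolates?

Review: A single reference would represent a whole genus here, and an identifier tried against few alternatives may also accept others. Immunologists meet this when a reporter used to count innate lymphoid cells also marks T cells, inflating the tally.

With such a library, a sister species of about 89% genome identity can score at least 2.0 as *S. moniliformis* and pass both PCRs, although more distant members of the genus score well below 2.0. Those results establish only the genus. Laboratories' experience is mixed, so check this locally if a later project needs species names.

To harm this proposal, however, the confusion would have to change an admission decision. You will decline the rat whichever *Streptobacillus* it carries, so it cannot. Use routine MALDI-TOF, accept scores of 2.0 or more, and record "*Streptobacillus* sp." Those matches need no sequencing, but a low score does not exclude the genus, so run both PCRs on unidentified colonies and decline the rat if either is positive.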